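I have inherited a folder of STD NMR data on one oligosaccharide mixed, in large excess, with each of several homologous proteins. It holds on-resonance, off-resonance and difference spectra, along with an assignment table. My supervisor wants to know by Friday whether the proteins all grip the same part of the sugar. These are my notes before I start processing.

My instinct is to integrate the difference peaks, but that assumes every contacting proton remains visible. Exchange between free and bound states can smear out the very protons that sit in the site. Normalizing would then hand 100% to some survivor, and I would report a change of epitope that never happened. Excess ligand does not guarantee protection.

So I first need the sugar alone, with matching buffer, temperature and field. I will lay it over each unfiltered off-resonance spectrum and inspect the width and height of every assigned signal before picking any to integrate. Anything already broad without protein is undetermined.

Where a protein severely broadens only certain protons, I will drop its percentage map. My drawing will show those protons as probably involved, with unmeasurable STD, and use another symbol for clear STD. Only sharp residues lacking STD earn "no contact detected."

Proteins without selective broadening get (I_off − I_on)/I_off, scaled to the strongest proton. Exchange would only be my inference, so I will see whether a competitor sharpens the affected lines.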